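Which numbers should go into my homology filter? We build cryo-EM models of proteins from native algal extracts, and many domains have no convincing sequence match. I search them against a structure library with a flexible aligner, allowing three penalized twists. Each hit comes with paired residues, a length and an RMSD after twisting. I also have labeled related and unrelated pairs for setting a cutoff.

Most people would try the printed RMSD first, but twisting makes unrelated domains fit well too, since they share similar short fragments. Your cap and penalty won't eliminate that.

Keep the N residue pairings and throw away the fragment transformations. Superpose those Cα atoms from the original models with one rotation and translation, outlier rejection off, and take that RMSD. Rank by RMSD − mN, lowest first, tuning m and the cutoff on your labeled pairs. Inspect hits with large hinge motions, because real relatives can then score poorly.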